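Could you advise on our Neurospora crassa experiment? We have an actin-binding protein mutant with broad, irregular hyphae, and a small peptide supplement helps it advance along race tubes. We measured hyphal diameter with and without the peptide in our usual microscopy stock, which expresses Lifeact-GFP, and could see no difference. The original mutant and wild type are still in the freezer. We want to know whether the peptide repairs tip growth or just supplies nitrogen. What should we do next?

Lifeact-GFP interacts with the filaments it displays, and it can partly normalize an actin mutant's shape. Your control hyphae may therefore have had little room to improve. This masking is known from one yeast mutant, so check it directly in Neurospora.

1. Start with the freezer stocks. Compare wild type and mutant, with and without reporter and peptide, measuring calcofluor-stained diameter and growth under identical conditions. This comparison determines whether your negative result is interpretable.

2. In each biological replicate, calculate the decrease in diameter with peptide. Subtract the tagged decrease from the untagged decrease and give a confidence interval. If the reporter affects baseline or response, continue untagged and stain actin with phalloidin.

3. Delete a peptidase that degrades the supplement and titrate in twofold steps. Nitrogen supply predicts a higher required dose, while stronger rescue suggests intact peptide. An unchanged response could reflect other peptidases.

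4. Image that strain at an effective dose, including untreated double mutants.

5. Separately test the constituent amino acids and an importer deletion. If intact peptide acts inside hyphae, the amino acids should help little and importer loss should abolish rescue.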